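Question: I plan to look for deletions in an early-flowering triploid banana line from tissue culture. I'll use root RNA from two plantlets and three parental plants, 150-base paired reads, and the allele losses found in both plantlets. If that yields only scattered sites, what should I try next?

Best answer: Look at what a candidate must do to reach your list: appear every time. Fixed requirements selectively remove real cases that don't fit the expected mould. On DNA microarrays, a high score cutoff similarly discards real gains and losses that span few probes.

Your vulnerable class is the deletion present in just one sampled plantlet. Deeper sequencing won't get it past that rule, and you could wrongly call the line intact.

Cultured plantlets can be chimeric or carry different deletions, so one exceptional plantlet can veto an event that most of the line carries. Keep agreement for point markers. Reanalyse each plantlet against the parent, without pooling, and look for runs of full or partial allele loss, even over half a dozen genes. Then genotype two sites per run in genomic DNA from dozens of plants and several organs, with parental controls.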